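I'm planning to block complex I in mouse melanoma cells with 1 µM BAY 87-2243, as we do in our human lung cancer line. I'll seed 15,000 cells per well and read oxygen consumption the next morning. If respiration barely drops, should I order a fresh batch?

Your dose is crossing from one model to another, and a setting tuned on one subject treats every subject as alike. CT software tuned for iodine, for instance, overcorrects calcium for body size, because calcium's signal shifts less.

Your human line is the iodine here. Its dose probably underdoses the mouse cells, so you could discard perfectly good drug.

Complex I doses don't carry over reliably. Mouse melanoma cells can need about 20 µM of this compound, possibly because of a binding-site difference. Titrate at least that far, checking solubility, since 0.1% DMSO requires a 20 mM stock. Pick the lowest dose that brings FCCP-stimulated respiration down to the rotenone/antimycin A floor. Don't reject it for looking high. Test whether it spares NDUFS3 knockouts over 72 hours with pyruvate and uridine.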